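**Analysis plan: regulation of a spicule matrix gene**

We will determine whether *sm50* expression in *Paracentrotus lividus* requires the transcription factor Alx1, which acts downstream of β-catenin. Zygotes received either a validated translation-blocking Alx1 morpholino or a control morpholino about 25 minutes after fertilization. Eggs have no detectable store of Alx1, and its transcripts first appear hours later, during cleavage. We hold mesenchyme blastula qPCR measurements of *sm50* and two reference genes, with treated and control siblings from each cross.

Compare each knockdown directly with its sibling control, using the zygote injections as they stand. Calculate ΔCt as the *sm50* Ct minus the mean reference Ct, and ΔΔCt as the knockdown ΔCt minus the control ΔCt. After confirming stable references and primer efficiencies near 100%, report 2^(−ΔΔCt) for every cross. Values consistently below 0.5 will be read as dependence on Alx1, whether direct or indirect. Smaller changes will be reported without excluding a modest contribution.

Injection time would be a concern if the targeted protein had already been made, because morpholinos leave existing protein intact. That happens with β-catenin in this species. Roughly 20 minutes of its translation after fertilization supports nearly normal skeletogenic transcript levels, even in embryos that become animalized, so exposing that requirement takes a block in the unfertilized egg.

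Our target is Alx1, whose message appears hours after the injection. The morpholino was therefore present before there was anything to translate. No egg-injected group will be added, and injection time places no extra qualification on the conclusion.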